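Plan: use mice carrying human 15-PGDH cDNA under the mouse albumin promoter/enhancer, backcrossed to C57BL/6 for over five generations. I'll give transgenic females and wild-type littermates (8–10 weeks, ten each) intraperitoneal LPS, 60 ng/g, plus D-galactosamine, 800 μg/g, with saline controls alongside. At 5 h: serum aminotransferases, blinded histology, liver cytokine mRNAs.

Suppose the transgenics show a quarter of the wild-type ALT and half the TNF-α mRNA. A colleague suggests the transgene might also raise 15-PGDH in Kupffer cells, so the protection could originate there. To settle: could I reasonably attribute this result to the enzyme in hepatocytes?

Let's draw the chain: LPS activates Kupffer cells, they release TNF-α, and TNF-α kills hepatocytes sensitised by galactosamine. Halved TNF-α mRNA makes us look upstream, so your colleague's question is fair.

What would we need for that explanation to work? Kupffer cells would have to express enough transgene to alter their own prostaglandin handling. But the albumin promoter/enhancer depends on hepatocyte transcription factors, and Kupffer cells belong to a separate, myeloid lineage. An unusual integration site could cause leakage, but we have no sign of that, and leakage sufficient to explain a fourfold ALT difference is unlikely.

Does the lower TNF-α require it? No, because prostaglandins and their metabolites pass between neighbouring cells. Hepatocytes oxidising PGE2 to 15-keto-PGE2 can change what Kupffer cells encounter, and less hepatocyte death also means less secondary inflammation by 5 h.

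So yes, we can reasonably attribute the protection to 15-PGDH expressed in hepatocytes. We should leave open whether it makes those cells more resistant, quietens neighbouring Kupffer cells, or both. Measuring the human transcript in separated cell fractions would answer your colleague directly, but the attribution is reasonable without it.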